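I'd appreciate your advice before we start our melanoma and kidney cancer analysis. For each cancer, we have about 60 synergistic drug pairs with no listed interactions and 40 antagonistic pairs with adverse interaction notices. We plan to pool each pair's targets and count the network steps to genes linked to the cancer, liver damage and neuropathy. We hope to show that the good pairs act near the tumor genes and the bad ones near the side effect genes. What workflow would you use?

Expect the toxicity half of that hypothesis to come out backward. Your synergistic pairs will probably be closer to both kinds of genes, and that would not show that they are more dangerous. Diffusion followed by enrichment distinguishes the signals better.

Start from STRING interactions scoring over 400. Give a pair's targets equal starting probabilities, p₀, and apply p ← 0.5Wp + 0.5p₀ until it settles, using the normalized adjacency matrix W. Order the non-target genes by probability and retain those above the bend, where the curve is farthest from its end-to-end line. Test this ranking for positive-tailed enrichment in individual disease and toxicity sets of 5–500 members.

Compare the normalized scores with rank-sum tests, separately for each cancer and examining either direction. Tumor enrichment should tend to be greater in your synergistic group, and liver enrichment in your adverse group. Neuropathy may remain inverted, as may cardiotoxicity if you add it, so look for genes shared with the tumor sets.

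Because your adverse pairs are also antagonistic, you cannot attribute a difference to safety alone.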